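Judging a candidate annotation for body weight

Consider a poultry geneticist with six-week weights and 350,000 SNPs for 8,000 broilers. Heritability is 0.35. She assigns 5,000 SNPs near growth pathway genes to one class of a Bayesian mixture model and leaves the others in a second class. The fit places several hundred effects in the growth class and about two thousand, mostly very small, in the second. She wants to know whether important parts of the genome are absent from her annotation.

The class that receives an effect need not contain its cause. When an effect is small, the data barely distinguish the causal SNP from its linked neighbours, and the larger class supplies many such neighbours. For a trait with thousands of causal variants, a complete annotation may shed a few hundred effects or a few thousand. The reasons for this range are poorly understood, so each dataset needs its own benchmark.

To obtain one, she simulates weights from her 8,000 birds' genotypes at heritability 0.35, choosing causal variants only among the 5,000 growth SNPs. She repeats this with rising proportions chosen outside, fits replicates using her original classes, and reports all proportions that reproduce her counts in each class and component.

A match with nothing outside means that her counts cannot settle whether the annotation is incomplete. Slight leakage, by contrast, gives her reason to treat the outside effects as real. Particular missed loci are best supported by large effects, weakly linked to the annotation, with high inclusion probabilities summed over windows of about 50 kb.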